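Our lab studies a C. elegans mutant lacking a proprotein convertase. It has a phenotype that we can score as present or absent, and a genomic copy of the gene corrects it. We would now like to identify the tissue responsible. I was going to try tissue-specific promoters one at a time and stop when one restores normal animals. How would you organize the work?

Build the panel together, because stopping at the first success could make your answer depend on injection order. These enzymes sometimes rescue from tissues where their substrates are undetectable, possibly by traveling outside cells. The limited evidence comes from insulin-dependent dauer formation. Elsewhere the picture is mixed, and complete rescue from one neuron class with none from intestine is quite ordinary. Let your own phenotype decide.

Begin by locating the enzyme and its likely substrates with separate genomic reporters. Choose promoters covering the substrate-producing cells, the enzyme's remaining native tissues and one tissue outside its normal pattern. Compare every line with siblings that lack the transgene.

Express recovery as (mutant − transgenic)/(mutant − baseline), where each term is a phenotype frequency and baseline is the same background with the enzyme intact. Check transgene levels before calling one tissue better.

Whatever pattern emerges, finish by eliminating the endogenous enzyme from each candidate tissue and repeating rescue at single copy. Base your claim about normal requirement on which removal reproduces the defect.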